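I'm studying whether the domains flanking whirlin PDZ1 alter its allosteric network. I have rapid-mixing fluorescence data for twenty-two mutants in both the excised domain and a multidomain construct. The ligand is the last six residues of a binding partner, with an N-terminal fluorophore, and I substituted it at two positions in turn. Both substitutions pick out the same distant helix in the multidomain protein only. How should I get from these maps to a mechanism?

Most people would subtract the maps and draw a pathway from that helix to the domain interface. That can give the flanking domains too much credit, because coupling is a property of the entire complex, peptide and fluorophore included. A signal seen at two ligand positions can still vanish when the peptide is lengthened, with little change in affinity to warn you.

First extend the peptide to roughly fifteen native residues. Repeat the helix cycles and several near-zero ones in both constructs with identical mutations. Check whether the number of kinetic phases changes, calculate each Kd from koff and kon of one conformation, and report which you used.

Define coupling as RT ln[(Kp × Kl)/(Kw × Kpl)], where the dissociation constants refer to mutant protein (p), mutant ligand (l), neither (w) and both (pl). State that negative means binding weakens more than additively. For each peptide, calculate multidomain minus excised coupling, with errors from replicated cycles. Treat gaps under about 0.2–0.3 kcal/mol as unconvincing.

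Build your mechanism on differences that survive extension. The evidence for length effects is narrow, so yours may well survive. Until you know, put the peptide's length and label in your conclusion and make no residue-level claim of rewiring.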